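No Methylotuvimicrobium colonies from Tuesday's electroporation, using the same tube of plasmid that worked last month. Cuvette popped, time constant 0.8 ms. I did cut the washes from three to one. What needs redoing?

Remake the competent cells with all three washes and repeat the electroporation. The pop and 0.8 ms time constant mean the sample arced, almost certainly because one wash left too much of the salty growth medium behind. Your plasmid should be fine.

1. Harvest a fresh, actively growing culture, and discard any leftover cells from Tuesday's batch.
2. Wash three times in your usual ice-cold wash solution, resuspending fully and removing all the supernatant each time. Pipette it off, as the pellet can loosen.
3. Pulse an aliquot without DNA in a new, chilled cuvette, dry outside and free of bubbles. Use last month's settings, expecting roughly 4 to 5 ms at 25 µF and 200 Ω. Keep these cells as your negative control.
4. If that pulse is clean, use the same amount of plasmid as before, ideally no more than 2 to 3 µL per 50 µL of cells.
5. Add growth medium immediately, then recover and plate as you did last month, including a nonselective plate to check survival.

If the cells arc without DNA, wash once more, dilute them twofold and check that the voltage matches the cuvette gap. If they arc only with DNA, halve its volume or desalt it. Keep a couple of spare aliquots on ice so you can retry straight away.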